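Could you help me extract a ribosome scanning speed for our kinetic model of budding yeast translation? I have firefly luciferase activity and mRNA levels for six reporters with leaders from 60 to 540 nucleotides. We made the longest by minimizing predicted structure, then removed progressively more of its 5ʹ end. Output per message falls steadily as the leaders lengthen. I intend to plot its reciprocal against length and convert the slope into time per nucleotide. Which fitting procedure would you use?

Hold off on the fit, because that slope may mostly reflect sequence. Minimizing structure can favor short cytosine-rich motifs reported to repress initiation, and your longer leaders would contain more of them. Your deletions also change the region that recruits the ribosome. The model would count both effects as travel time. Count the motifs in your present leaders, then build a series that controls both problems, since their relative importance is unresolved.

1. Prohibit the known repressive motifs and upstream start codons throughout, including fixed ends and junctions. If you lack a motif list, disallow neighboring cytosines. This is untested as a design rule, but it eliminates both suspects.

2. Give all constructs the same first 45 or so nucleotides and the same start context. Vary only the stretch between them.

3. Repeatedly mutate the longest leader, selecting for low pairing and diverse short subsequences. Use partition function probabilities for the entire mRNA, including luciferase and the 3ʹ UTR. Stop when the leader is almost fully unpaired, and recheck each shorter derivative.

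4. List composition and motif counts by length. Include adenine-rich tracts, whose mild stimulation could conceal a cost.

5. Design one length again independently, aiming for identity similar to that between shuffled copies. Agreement argues against individual quirks, but cannot exclude shared biases.

6. Put a stable 20-base-pair hairpin far from the cap in one control. Expect output to fall roughly tenfold or more if scanning is required.

7. Confirm transcript starts and measure protein per mRNA. Losing about half from 50 to 500 nucleotides is a rough guide with limited support. If you see a far larger drop, a plateau or a rebound, search the added segments for motifs and redesign them at constant length.

Use that curve in your model. If it is shallow, scanning probably does not limit output, and these data will neither fix its speed nor distinguish diffusion from motor-driven movement.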